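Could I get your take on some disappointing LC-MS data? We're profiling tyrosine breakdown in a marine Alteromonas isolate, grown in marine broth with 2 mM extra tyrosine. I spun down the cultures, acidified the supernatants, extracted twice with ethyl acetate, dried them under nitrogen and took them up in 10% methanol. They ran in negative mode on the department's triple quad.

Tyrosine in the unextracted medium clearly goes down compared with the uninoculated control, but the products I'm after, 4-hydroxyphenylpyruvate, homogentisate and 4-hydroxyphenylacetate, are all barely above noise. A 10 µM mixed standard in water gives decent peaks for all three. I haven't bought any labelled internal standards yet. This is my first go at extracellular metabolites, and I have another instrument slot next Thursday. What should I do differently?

I'd check recovery before Thursday, because a standard in water tests neither extraction losses nor ion suppression. Split a supernatant and spike 10 µM standards into one portion before extraction, and the equivalent into another afterwards. Run both beside an unspiked extract and a matching clean standard.

If only the early spike is low, you're losing material. Confirm pH 2 after adding HCl, work cold, and stop the nitrogen just at dryness, without heat. Redissolve in 10% methanol with 0.1% formic acid. Homogentisate and hydroxyphenylpyruvate are unstable, so process promptly and make standards fresh.

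If both spikes are low, suspect suppression from carried-over salt and broth. Avoid the aqueous layer, divert the first minute or two to waste and try a fivefold dilution. Polymeric reversed-phase SPE is the fallback.

If both recover well, the products probably aren't accumulating. That is quite plausible, since hydroxyphenylacetate is fairly stable and is missing too. Cells may consume the intermediates, and homogentisate polymerises at seawater pH, so look for browning. Start a time course now, sampling at about 4, 8, 12, 24 and 48 hours, and freeze acidified supernatants at −80 °C. If the cultures brown, add a sample at the first hint of colour, as homogentisate may not last much beyond it. That way one slot tests all three explanations.

Labelled standards can wait, as standard addition will do for now.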